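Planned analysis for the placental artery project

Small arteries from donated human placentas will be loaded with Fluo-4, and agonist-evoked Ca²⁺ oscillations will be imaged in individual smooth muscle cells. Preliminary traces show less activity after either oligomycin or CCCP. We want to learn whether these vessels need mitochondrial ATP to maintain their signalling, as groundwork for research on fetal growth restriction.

Such traces arise from repeated Ca²⁺ release through IP₃ receptors, which mitochondria can influence in several ways. CCCP depolarizes the organelles, while oligomycin can raise reactive oxygen species (ROS) that suppress oscillations. Two quietened traces therefore need not share ATP loss as their cause.

The deciding comparison will be each drug with and without the mitochondrial antioxidant MitoTEMPO (10 µM). Each placenta will supply segments for vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM) under both conditions. We will calculate 1 − after/before for spike amplitude and frequency, then test the antioxidant's effect directly, pairing by donor. Parallel segments will provide total ROS and superoxide measurements, with pyocyanin and N-acetylcysteine as positive and negative controls.

A ROS rise with rescue of oligomycin alone will indicate distinct mechanisms, while rescue of both will suggest a common oxidative one. Persistent inhibition will require confirmation that ROS were controlled, followed by an ATP assay. Published evidence is inconsistent and may not transfer to placenta, so the analyst must verify rescue in this tissue.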